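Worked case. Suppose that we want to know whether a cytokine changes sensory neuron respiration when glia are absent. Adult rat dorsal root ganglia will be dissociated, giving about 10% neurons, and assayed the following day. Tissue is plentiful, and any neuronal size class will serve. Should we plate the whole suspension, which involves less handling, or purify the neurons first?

The cells of interest are scarce but large, and in such mixtures a census can badly understate their share of the activity. Indeed, neurons can supply nearly all the oxygen consumption and acidification in these overnight cultures, probably owing to their size. When the aim is to attribute those rates, washing the neurons from sister wells and assaying the remainder may make purification unnecessary.

Here, though, we are asking whether the response happens without glia. A cell that uses hardly any oxygen can still detect a cytokine and signal to its neighbours. Even if neurons accounted for the entire reading, a response in mixed wells would leave our question open.

We therefore take the conventional route. Purify the neurons, confirm their purity by staining as usual, and compare cytokine with vehicle on the same plate.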